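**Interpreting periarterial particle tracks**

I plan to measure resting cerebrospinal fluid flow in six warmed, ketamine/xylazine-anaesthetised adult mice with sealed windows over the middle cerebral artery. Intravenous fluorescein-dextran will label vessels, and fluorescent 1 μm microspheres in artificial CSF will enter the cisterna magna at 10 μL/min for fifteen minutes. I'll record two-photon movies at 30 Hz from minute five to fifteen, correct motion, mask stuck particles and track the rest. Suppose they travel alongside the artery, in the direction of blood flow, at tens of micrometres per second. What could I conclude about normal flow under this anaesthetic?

I'll start by comparing what goes in with what is already there. Infusing 10 μL/min for fifteen minutes delivers 150 μL. An adult mouse has roughly 35 to 40 μL of CSF and makes roughly 0.1 to 0.35 μL/min. The pump therefore adds about four times the entire CSF volume, at around thirty to a hundred times the natural rate. By the first frame, 50 μL has already entered, and the pump runs throughout the recording.

Could the animal absorb that without disturbing flow? Its craniospinal space can accommodate only a few microlitres before pressure rises appreciably, so that reserve is used up within about a minute. With the window sealed, pressure must then climb until drainage or leakage matches the input, plausibly by tens of mmHg. That could alter perivascular dimensions, cerebral perfusion and arterial wall motion, as well as pushing fluid away from the cisterna magna.

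Would the imposed flow be fast enough to matter? Taking a periarterial cross-section of roughly 1,000 μm², a speed of 20 μm/s corresponds to about 0.001 μL/min. Only around one ten-thousandth of the infusion would need to take this route to produce the whole observation. It would also run from the basal cisterns outwards along the artery, in the same direction as blood. Natural flow may have a similar speed and direction, but that resemblance can't separate the two, and heartbeat-linked oscillation could simply ride on a pump-driven drift.

I could conclude that particles can travel along a periarterial route during a large forced infusion, but I couldn't infer the speed, direction or driver of resting flow under ketamine/xylazine. I would instead deliver about 10 μL or less at 1 to 2 μL/min, stop the pump, and record once measured intracranial pressure has returned to baseline, checking that velocities stay steady afterwards.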